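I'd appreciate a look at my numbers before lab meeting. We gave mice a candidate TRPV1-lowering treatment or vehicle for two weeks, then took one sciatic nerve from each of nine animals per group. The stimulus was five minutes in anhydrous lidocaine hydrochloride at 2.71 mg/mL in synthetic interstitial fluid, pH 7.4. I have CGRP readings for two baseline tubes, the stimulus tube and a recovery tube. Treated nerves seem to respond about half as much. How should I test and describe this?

Your data are suitable for a straightforward comparison. The thing I check first with lidocaine is its strength, because around 30 mM it evokes CGRP without TRPA1 or TRPV1, partly by mobilising intracellular calcium, and the control response drops as well. A real deficit can vanish under those conditions. Your 2.71 mg/mL of anhydrous salt works out to 10 mM, where the response relies on the channels, so that concern does not apply.

For each mouse, take the stimulus tube minus the second baseline tube. Plot all eighteen differences, run a two-sided Mann–Whitney test between treatment and vehicle, and give the treated median as a percentage of the vehicle median.

If the halving holds up, describe it as a partial reduction in channel-mediated secretion. Eliminating TRPV1 altogether would leave less than a tenth of the response. Avoid translating half the CGRP into half the channels, and remember that reduced TRPA1 function would also lower this readout. You can present the experiment as it stands.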